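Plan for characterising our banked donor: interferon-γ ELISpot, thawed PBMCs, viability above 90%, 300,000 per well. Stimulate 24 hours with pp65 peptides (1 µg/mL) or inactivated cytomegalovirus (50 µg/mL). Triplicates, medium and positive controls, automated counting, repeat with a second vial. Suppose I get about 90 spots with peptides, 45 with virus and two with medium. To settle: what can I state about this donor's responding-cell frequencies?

Subtracting the medium background leaves 88 spots with peptides and 43 with virus. Dividing by 300,000 gives about 293 and 143 spots per million PBMCs. Treating these as cell frequencies assumes that each detectable responder makes one spot.

Crowding could break that assumption by merging spots, and it would affect the higher count more. However, merging usually becomes important at several hundred spots per well. Ninety ordinary spots cover only a small part of the membrane, so any loss should be a few percent at most. Cell density could also affect activation, but 300,000 cells per well is within the usual working range, with good contact between T cells and presenting cells. Neither effect is likely to change the estimates materially.

The two stimuli differ in ways that a shared cell density does not cancel. Peptides need little processing and can stimulate both CD8 and CD4 cells against one protein. Inactivated virus supplies many proteins, requires uptake and processing, and mainly stimulates CD4 cells. It may also contribute some response to nonviral material, which a matched mock preparation would measure if strict viral specificity were needed. These differences limit what the ratio means, but each count remains a valid measure of the response to its own preparation.

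Provided the second vial agrees, the donor can be described as having about 290 interferon-γ-secreting cells per million PBMCs in response to pp65 peptides (0.029%, or 1 in 3,400), and about 140 per million in response to inactivated virus (0.014%, or 1 in 7,000). Both are clearly above background, and the peptide response is about twice the virus response under these conditions. These are functional frequencies among thawed PBMCs in a 24-hour assay. They should be reported separately, since the responding populations may overlap and their sum would not give the total cytomegalovirus-specific frequency.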